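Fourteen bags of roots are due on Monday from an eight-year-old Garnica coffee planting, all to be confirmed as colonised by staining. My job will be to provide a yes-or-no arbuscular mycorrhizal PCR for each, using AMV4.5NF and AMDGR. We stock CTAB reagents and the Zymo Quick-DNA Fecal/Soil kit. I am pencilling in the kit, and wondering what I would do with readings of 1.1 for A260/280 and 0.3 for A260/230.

I would keep those tubes. In mature, colonised Garnica, kit DNA with such readings gives the band, while CTAB DNA fails at equal nominal input despite slightly nicer ratios.

I will extract 250 mg of ground root, inhibitor-removal filter included. Before rejecting anything, I will run it undiluted and at 1:10, 1:50 and 1:250, with and without a spike of amplifiable target. Spike-only must be positive and no-template blank. An unspiked band near 300 bp fixes my working dilution, and I will sequence one to confirm it.

My benchmate, reading this, asks, "Can you count on that for all fourteen?"

I can count on the kit suiting these roots, though I cannot promise every tube. For a blank sample that suppresses the spike, I will clean up or re-extract, diluting further first only if 1:250 still suppresses it. If the spike is unharmed even undiluted, target is scarce or absent, so I will recheck colonisation and re-extract. Monday's roots go through the kit, and whatever amplifies unspiked stays.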